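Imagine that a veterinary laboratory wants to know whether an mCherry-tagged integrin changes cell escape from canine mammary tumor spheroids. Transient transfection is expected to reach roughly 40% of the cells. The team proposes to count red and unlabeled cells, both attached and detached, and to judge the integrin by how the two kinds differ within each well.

**1. Would less escape among red cells show that the integrin restrains detachment?**

No. That reading assumes the unlabeled cells are unaffected. In the human carcinoma lines SCC38 and SCC42B in vitro, transient GFP-FAK promotes shedding mainly of reporter-negative cells, so a comparison within the well points the wrong way. The canine cells may behave differently, but the assumption needs checking.

**2. What should the team grow and calculate?**

Each transfection needs separate mCherry-only spheroids of matching size and transfection efficiency. In both cultures, the team divides the number detached by the number counted for all cells, red cells and unlabeled cells. It then subtracts control from test for each group, per independent transfection. Ratios are unsuitable because controls may shed nothing.

**3. Suppose escape rises overall and among unlabeled cells, but stays level among red cells. What follows?**

The unlabeled cells fail as an internal control, since they differ from their mCherry-only counterparts. The team should conclude that transfection with the integrin promotes detachment, and that reporter-negative cells carry the increase.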